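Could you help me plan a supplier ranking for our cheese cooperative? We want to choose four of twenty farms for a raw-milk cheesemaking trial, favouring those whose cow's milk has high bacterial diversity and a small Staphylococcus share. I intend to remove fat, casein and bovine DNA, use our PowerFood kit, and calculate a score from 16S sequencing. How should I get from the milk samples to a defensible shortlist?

Extract with a complete enzyme, heat and bead protocol, and validate it before scoring any farm. Beating alone gives lower Shannon diversity and smaller Staphylococcus and Streptococcus shares than that combination with its shorter beating. Both inputs to your score therefore depend on extraction, even though amplicon yields look similar.

After inactivating the depletion DNase, digest in Solution MBL with lysozyme and mutanolysin at 37 °C, then with proteinase K at 55 °C, allowing 30 minutes apiece. Follow with 10 minutes at 70 °C, beating and the column.

Experience differs between labs, so take a few suppliers' milks and prepare triplicates with and without enzymes, otherwise treated identically. See whether the profiles and scores shift beyond replicate noise. Include a defined whole-cell mixture of staphylococci, streptococci, Gram-negatives and Corynebacterium to judge accuracy, which higher diversity cannot establish. Beat digested portions gently and vigorously, as the harsher treatment is not automatically better.

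Select the setting that comes nearest that mixture's true proportions, keeping the enzymes unless they add little or distort it. Then process all twenty farms identically and draw up your shortlist.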